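Seeing a protein sensor's output plunge, you might announce that plenty of target has bound. But that output is one electrode's voltage minus a control's, and the control can climb after mere contact with protein. Nobody knows why. Part of your plunge may be the comparison point rising, a possibility with any reading taken relative to something else.

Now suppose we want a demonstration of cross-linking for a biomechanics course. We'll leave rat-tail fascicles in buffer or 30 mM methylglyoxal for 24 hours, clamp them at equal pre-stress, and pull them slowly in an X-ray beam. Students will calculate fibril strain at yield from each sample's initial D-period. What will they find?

Once again, the comparison point has been exposed to the experiment, and any movement in it will land in the answer. The period at yield is our sensing electrode, and the initial period is our control. You couldn't guess the direction from electrodes, but methylglyoxal shortens that period, from nearly 68 nm to about 66. Let both groups yield at 70, and one has travelled a little over two nanometres, the other four. Students will declare the treated fibrils almost twice as stretchy, though both stopped at the same place.

So have them compare initial periods before calculating any percentages. Where those differ, they should plot fibril stress against absolute D, compare D at yield, and take the steepest slope as stiffness in MPa/nm. Strain goes in the last column, labelled as extension from the mounted state.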